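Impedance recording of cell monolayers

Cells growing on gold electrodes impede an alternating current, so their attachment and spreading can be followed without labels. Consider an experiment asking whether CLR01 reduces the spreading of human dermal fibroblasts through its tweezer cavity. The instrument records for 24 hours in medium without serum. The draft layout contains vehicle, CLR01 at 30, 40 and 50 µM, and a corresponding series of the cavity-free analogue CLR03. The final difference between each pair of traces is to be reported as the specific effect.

Restrict the paired traces to concentrations at which CLR03 has been shown to leave the monolayer healthy, and refer stronger CLR01 treatments to vehicle. Fibroblasts deprived of serum generally withstand 50 µM CLR01, but a day in more than 16.7 µM CLR03 can reduce their viability. Injured cells tend to round up or detach, which lowers impedance just as reduced spreading does. Subtracting such a trace could erase a real effect, and every control dose in the draft is suspect.

The onset of injury is poorly defined, so locate it on a companion plate with identical density, medium and timing. Test both compounds at 5, 15, 20, 30, 40 and 50 µM by MTT and nuclear counting. Cap each at the highest dose before either measure drops below 90% of vehicle.

Then rebuild the layout with equal doses under both caps. Confirm that CLR03 wells track vehicle in impedance and cell number, and lower the dose if both decline. Dividing by cell number is inadequate because stressed survivors may spread abnormally. Monitor viability at the unpaired CLR01 doses, and leave their mechanism open.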